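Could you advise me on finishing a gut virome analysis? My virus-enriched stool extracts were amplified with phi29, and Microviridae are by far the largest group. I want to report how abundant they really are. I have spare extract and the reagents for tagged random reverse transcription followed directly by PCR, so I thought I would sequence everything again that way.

Spend the spare extract on quantitative PCR, without preamplification, targeting your main Microviridae and several double-stranded phages. Compare those copy ratios with your coverage ratios. Resequencing will probably return at least as large a Microviridae share and settle nothing, since both workflows may favor single-stranded DNA. Your proposed route needs no separate second-strand step, probably because reverse transcriptase copies DNA and carried-over primer adds the second tag. Support is limited and other groups' results are mixed, so try a couple of paired samples to see whether this holds for you.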